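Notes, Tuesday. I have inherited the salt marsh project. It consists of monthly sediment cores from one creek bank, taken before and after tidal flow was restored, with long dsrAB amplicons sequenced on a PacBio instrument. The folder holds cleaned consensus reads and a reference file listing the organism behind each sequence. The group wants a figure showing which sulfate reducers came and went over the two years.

What catches my eye is the marker, because dsrAB has crossed phylum boundaries. Some Firmicutes carry copies resembling those of Deltaproteobacteria. Long, accurate reads won't cure that. If near neighbors bear different phylum names, bootstrap votes divide, and I may get nothing below Bacteria.

So my effort belongs in the reference labels. I will assign each copy to a published clade from its position on a protein tree, never from its host's name, and leave ambiguous ones unassigned. Environmental clones within clades stay, with empty ranks padded. Every rank then gets its clade in front, from `CladeX_Bacteria` to `CladeX_Genus`. That lets neighbors agree on a clade and keeps one taxon's different clades apart in my figure.

I will cluster with OptiClust, starting at 97%, because greedy OTUs could merge populations that peak in different months. Then I will classify representatives at a provisional bootstrap cutoff of 50 and plot clade plus deepest supported taxon.

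I don't know the gain for this marker. I should compare identical references with and without prefixes, and hold some out to count errors.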